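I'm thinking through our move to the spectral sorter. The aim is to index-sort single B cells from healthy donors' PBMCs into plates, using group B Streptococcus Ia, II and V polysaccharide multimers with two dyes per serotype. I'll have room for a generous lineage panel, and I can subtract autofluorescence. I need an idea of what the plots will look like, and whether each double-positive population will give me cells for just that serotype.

I should expect the double-positive populations to overlap, with a fair number of B cells carrying two or all three serotypes. These are still human PBMCs meeting the same kind of multimer. Part of that binding comes from Siglecs, Siglec-9 in particular, and better unmixing cannot remove a probe that is really on the cell. Plain double-positive sort gates would put those cells in my plates under a single serotype's name.

Each sort gate therefore needs two dyes on and the other four off. I'll log multi-serotype events as a separate population. After Fc block and surface antibodies, I'll add 10 µg/mL anti-Siglec-9, then stain with 2.5 µg/mL multimers on ice for half an hour. I expect the overlap to shrink, though some will probably persist.

My yield of single-serotype cells may not change, since those gates exclude the overlap already. On the setup day I'll compare both populations across three aliquots from one donor: untreated, 10 µg/mL isotype and blocked. For the real sort, I'll block and collect exact pairs only.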